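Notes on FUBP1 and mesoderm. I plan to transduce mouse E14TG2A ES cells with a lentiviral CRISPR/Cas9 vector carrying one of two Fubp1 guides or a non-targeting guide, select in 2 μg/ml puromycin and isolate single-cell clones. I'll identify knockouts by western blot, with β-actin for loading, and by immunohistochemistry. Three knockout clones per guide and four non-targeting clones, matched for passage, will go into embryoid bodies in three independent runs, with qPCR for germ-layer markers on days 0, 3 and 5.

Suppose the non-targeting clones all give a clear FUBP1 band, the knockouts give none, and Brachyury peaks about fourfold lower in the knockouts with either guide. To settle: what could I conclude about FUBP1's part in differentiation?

Let's follow the cells through and ask what else each step does. Lentivirus inserts into the genome, puromycin stresses cells, and cloning can fix odd karyotypes or differentiation biases. Our controls share all of these, so a clonal accident would have to push six knockouts one way relative to four controls. Cutting is unique to the knockouts, but it happened many divisions earlier, and two guides are unlikely to share an off-target that lowers Brachyury.

Next we have the antibody and β-actin. A truncated FUBP1 could escape both blot and staining, but residual function would more likely soften the phenotype than create it. Actin can shift with differentiation, but here it only shows that a lane lacking FUBP1 contains protein. Dishes, serum and LIF withdrawal all influence lineage choice, but both groups receive them alike.

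That leaves harvesting. Brachyury rises and falls within a few days, so sampling on days 3 and 5 could miss a day 4 maximum. A one-day lag could plausibly give our fourfold gap. That limits how we describe the defect, although either version depends on FUBP1.

We could conclude that FUBP1 is needed for normal Brachyury induction in these embryoid bodies, supporting a role in early mesoderm differentiation. We couldn't yet say that it regulates Brachyury directly or that mesoderm never forms. Daily sampling with a later marker such as Flk1 would separate delay from reduction, and our other germ-layer markers will show how selective the effect is.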